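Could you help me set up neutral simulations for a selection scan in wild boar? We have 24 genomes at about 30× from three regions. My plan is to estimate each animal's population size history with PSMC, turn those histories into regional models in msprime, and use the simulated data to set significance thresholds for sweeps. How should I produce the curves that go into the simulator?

The usual approach gives every genome one interval pattern, splitting the first interval if a recent peak appears. However, splitting can erase a false peak in one boar and create one in another, putting a fictitious boom and crash into your thresholds.

Run each genome with `-p` set to `"4+25*2+4+6"` (unsplit), `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, changing nothing else. For each animal, take the run where single intervals protrude least above their neighbors, without penalizing broad rises. Smoothness does not prove accuracy, so check the younger portion against SMC++ before simulating.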